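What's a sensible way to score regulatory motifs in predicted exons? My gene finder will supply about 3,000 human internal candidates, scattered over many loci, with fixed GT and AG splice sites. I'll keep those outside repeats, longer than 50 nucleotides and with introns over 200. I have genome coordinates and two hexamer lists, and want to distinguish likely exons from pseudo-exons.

Since they're scattered, each candidate comes with a different background. Any reading taken without its own blank carries that background along, and can look impressive for no other reason.

Your blanks are the adjacent introns. Without them you'd overrate pseudo-exons in broadly favourable sequence and overlook exons that are distinctive only locally.

Real exons typically show an enhancer excess and a silencer deficit against their flanks, and pseudo-exons mostly show neither. This discriminates better than internal density, especially for silencers. Use your coordinates to fetch sense-strand intronic positions −120 to −21 upstream and +7 to +106 downstream, plus the exon minus three bases per end. Scan the pieces separately. For each list, get the covered fractions De (exon) and Di (both flanks), then report (De − Di) / max(De, Di), or zero if neither has matches. Positive enhancer and negative silencer values favour an exon.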